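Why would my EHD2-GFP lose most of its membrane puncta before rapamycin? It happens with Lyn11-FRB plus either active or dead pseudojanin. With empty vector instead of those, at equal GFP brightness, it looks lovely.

My best bet is Lyn11-FRB itself, since the anchor can reduce a peripheral protein's membrane localization without rapamycin. The dead enzyme result argues against lipid hydrolysis, and matched brightness argues against EHD2 dose. I'd consider these causes, in order:

1. The anchor is too abundant, perhaps crowding the membrane or disturbing the caveolae where EHD2 sits, though the mechanism is unknown. Try threefold and tenfold less plasmid, topping up with empty vector.

2. Pseudojanin protein is interfering independently of its activity. If so, puncta should be worst in the cells expressing most, and you can lower the dose or try FKBP-INPP5E.

To separate them, transfect EHD2-GFP with empty vector, anchor alone, dead pseudojanin alone, and both, keeping total DNA constant. Compare puncta at the bottom surface, ideally by TIRF, using raw counts and intensities, since normalizing to the pre-rapamycin signal hides the loss. Then fix and stain for caveolin-1 and cavin1. If puncta containing both remain, EHD2 is failing to bind existing caveolae. If those disappear too, the caveolae themselves are affected.

Use the lowest anchor dose that still recruits, and confirm depletion with PLCδ1 PH in a parallel well. If no dose gives you both puncta and depletion, try a differently targeted anchor, such as FRB-CAAX, checking the baseline again. Failing that, an M1 muscarinic receptor plus agonist depletes PI(4,5)P2 without an anchor, although it also triggers calcium and PKC signalling.

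With so few puncta left to lose, a weak rapamycin response wouldn't show lipid independence. Check it without the anchor by expressing active or inactive 5-phosphatase IV overnight, bearing in mind that prolonged depletion can have indirect effects.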